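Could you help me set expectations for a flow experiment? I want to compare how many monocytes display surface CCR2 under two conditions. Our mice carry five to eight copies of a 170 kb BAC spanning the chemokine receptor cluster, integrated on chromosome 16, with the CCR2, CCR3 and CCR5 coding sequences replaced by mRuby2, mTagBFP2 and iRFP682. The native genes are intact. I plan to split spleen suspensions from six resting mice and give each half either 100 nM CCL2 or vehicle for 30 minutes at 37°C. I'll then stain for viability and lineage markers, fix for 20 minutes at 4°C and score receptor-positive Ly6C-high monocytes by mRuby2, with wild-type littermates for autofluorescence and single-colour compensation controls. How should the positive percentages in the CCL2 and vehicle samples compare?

Because mRuby2 replaces the CCR2 coding sequence, it reports transcription from the transgene and is not attached to the receptor. CCL2 at 100 nM will drive substantial internalisation of native CCR2 within 30 minutes, but the long-lived mRuby2 inside the cells will remain.

The positive percentages should therefore be essentially identical, and probably high, in both halves, even though surface CCR2 has fallen. To measure that fall, chill the cells, wash and stain with anti-CCR2 before fixation, comparing median intensity as well as percentage positive. Bound CCL2 can hinder antibody binding, so include cells given CCL2 on ice to distinguish masking from internalisation.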